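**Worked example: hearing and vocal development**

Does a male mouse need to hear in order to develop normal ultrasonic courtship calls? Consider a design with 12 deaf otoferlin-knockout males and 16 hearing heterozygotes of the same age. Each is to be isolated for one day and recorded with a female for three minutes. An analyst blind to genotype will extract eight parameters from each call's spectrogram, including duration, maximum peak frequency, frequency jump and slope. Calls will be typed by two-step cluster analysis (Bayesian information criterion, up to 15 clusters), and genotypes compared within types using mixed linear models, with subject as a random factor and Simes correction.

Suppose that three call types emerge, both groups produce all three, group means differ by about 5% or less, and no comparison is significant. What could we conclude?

Let's imagine that we declare hearing unnecessary and turn out to be wrong. Which step could have fooled us despite the blinding? We might suspect clustering, since three broad types could conceal an abnormal subtype. But we classify both genotypes by the same rule and then compare their measurements within types. A common, substantially altered subtype should shift those means, unless its changes happened to cancel. Splitting could cost us power, but would not readily make all the means agree within 5%. Clustering could therefore hide a rare variant, but hardly a major distortion.

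We could also ask whose calls we recorded, since the female can vocalize too. To make abnormal males look normal, she would have to supply most of the calls in their sessions. Males produce the large majority during courtship, so some dilution is plausible, while wholesale substitution is unlikely.

Finally, could we be mistaking low power for similarity? With 12 and 16 males, subtle effects can escape us. Our evidence, however, includes the complete repertoire and closely matching means. If calls had to be learned by ear, we would expect conspicuous degradation in males deaf from birth.

We can conclude that male mice do not need hearing to develop the basic types and measured acoustic structure of their courtship calls. We would use confidence intervals to show how large a difference remains possible, and leave unmeasured features, such as call sequencing, outside the claim.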